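An error bar knows only about the things that changed while you were collecting it. Hold one influential thing fixed, and you can be very precise about the wrong number.

Take vaccine testing. You immunize rabbits and measure how well their antibodies stop a parasite growing. Reassay the stored sera and you get much the same answer. Give the identical vaccine to a fresh cohort, and potency can shift severalfold, for reasons unknown.

Or take the calculations that classify rings in excited molecules by their magnetic response. A popular method passes its usual internal check, yet makes some rings look more antiaromatic than a more elaborate treatment does. Both surprises need a change of cohort or method to show up.

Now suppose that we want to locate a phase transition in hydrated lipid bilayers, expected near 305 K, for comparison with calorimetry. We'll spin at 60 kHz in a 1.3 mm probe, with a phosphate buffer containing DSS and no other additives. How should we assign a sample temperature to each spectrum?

Whichever thermometer we choose becomes our one cohort, our one calculation. Its error could masquerade as a real difference from calorimetry.

You might reach for KBr. But near room temperature its bromine T1 and shift can disagree by some 10 K, and T1 can make a span half as large again while following the set points perfectly. We don't know why, and other labs' results are mixed, so we check.

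Measure both at three set points, with the experiment's speed and flows. Then add an independent thermometer. Methanol serves for dry samples, but we have water: its shift δ against DSS gives T ≈ 96.9(7.83 − δ). Compare absolute readings as well as spans, adopt the water scale if another method supports its span within 1–2 K, and report the discrepancies.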